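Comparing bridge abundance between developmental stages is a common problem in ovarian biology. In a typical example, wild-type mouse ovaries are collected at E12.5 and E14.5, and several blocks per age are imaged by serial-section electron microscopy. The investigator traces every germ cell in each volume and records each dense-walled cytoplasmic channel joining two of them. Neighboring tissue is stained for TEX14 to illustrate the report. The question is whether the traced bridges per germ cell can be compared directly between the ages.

They can. The thing to establish in any such comparison is whether a bridge is equally likely to be recognized at both stages. That condition fails when recognition depends on TEX14, which builds up over time and marks only about half of bridges at E12.5, against about nine tenths at E14.5. Fluorescence counts are therefore made with RacGAP, with TEX14 recorded separately to describe maturity.

In this example, bridges were identified by their structure in electron micrographs. A channel between two germ cells is visible whether or not it has recruited TEX14, and the immunostained tissue contributes nothing to the count. No additional marker or correction is needed.

The analysis proceeds in the ordinary way. For each ovary, divide the number of traced bridges, B, by the number of germ cells, N, applying one rule for cells cut by the edge of the volume. Compare B/N between ages with ovaries as replicates. Because each bridge serves two cells, 2B/N gives the mean number of connections per cell.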